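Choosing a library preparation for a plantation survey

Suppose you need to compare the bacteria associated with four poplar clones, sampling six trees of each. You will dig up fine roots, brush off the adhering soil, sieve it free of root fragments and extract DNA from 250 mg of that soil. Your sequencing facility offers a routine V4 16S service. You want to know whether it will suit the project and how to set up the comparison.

Most people would simply take the routine service, and here that is correct.

Plant-associated samples cause trouble when the DNA comes from ground tissue, whose chloroplast and mitochondrial rRNA genes amplify along with bacterial ones. A new tissue calls for a sequenced pilot with discriminating primers and size selection, followed by host-matched blocking oligos if needed. Their performance is inconsistent between labs and has to be verified against unblocked libraries. Your DNA, however, comes from sieved soil. With common 16S primers, poplar rhizosphere soil gives about 99% or more bacterial reads, leaving blockers practically nothing to remove.

1. Collect soil in the same way from every tree, cleaning the brush and sieve between samples. Freeze it promptly so that the community does not shift in storage.

2. Extract with a bead-beating soil kit that removes humic substances. Spread the four clones across extraction batches, and include a blank in each batch.

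3. Amplify all 24 samples with the facility's V4 primers and usual program, alongside a mock community and a no-template control. If a sample amplifies weakly, try a tenfold dilution, as soil inhibitors are a common culprit.

4. Clean and index the products, pool them in equal amounts and sequence at the facility's normal depth for soil. No extra allowance for host reads is needed.

5. Denoise the reads, remove chimeras and assign taxonomy. Drop the few organelle sequences during ordinary filtering, and inspect the blanks for contaminants.

6. Use rarefaction curves to confirm that depth is adequate. Compare diversity at a common depth and test for differences in composition among clones, treating each tree as one replicate.

Submit the samples for the standard V4 preparation without modification.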